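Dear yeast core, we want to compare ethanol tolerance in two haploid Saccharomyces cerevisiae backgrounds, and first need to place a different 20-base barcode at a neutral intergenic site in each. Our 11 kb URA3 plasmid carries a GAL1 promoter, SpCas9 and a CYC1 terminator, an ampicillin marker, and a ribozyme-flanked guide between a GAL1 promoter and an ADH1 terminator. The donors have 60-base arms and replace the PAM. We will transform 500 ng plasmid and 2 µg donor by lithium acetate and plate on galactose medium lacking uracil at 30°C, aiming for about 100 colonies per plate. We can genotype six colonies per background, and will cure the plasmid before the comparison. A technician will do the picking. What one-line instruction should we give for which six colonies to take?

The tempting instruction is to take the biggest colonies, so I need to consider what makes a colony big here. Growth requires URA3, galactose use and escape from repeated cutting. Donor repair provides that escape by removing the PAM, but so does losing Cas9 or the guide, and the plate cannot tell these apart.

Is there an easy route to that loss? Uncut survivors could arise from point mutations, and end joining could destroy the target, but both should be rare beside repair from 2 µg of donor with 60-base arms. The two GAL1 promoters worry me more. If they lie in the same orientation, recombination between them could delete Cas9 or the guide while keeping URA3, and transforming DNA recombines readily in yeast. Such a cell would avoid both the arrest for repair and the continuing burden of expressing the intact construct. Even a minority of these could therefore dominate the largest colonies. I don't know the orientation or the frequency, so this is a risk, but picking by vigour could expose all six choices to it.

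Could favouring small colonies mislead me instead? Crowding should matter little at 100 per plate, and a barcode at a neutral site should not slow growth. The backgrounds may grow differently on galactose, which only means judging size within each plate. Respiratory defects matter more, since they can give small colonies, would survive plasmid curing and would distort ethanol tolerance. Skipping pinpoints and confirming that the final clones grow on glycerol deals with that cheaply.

Would a couple of large colonies be useful insurance? They would help if the small ones failed while the large ones were edited, so I should see whether anything here favours that outcome. A cell that keeps the intact plasmid has to repair its break and then goes on making Cas9, even after the PAM is gone. The cells I want therefore have reasons to lag, while those that lost the machinery before cutting have none. If the promoters rarely recombine, I expect little difference between the classes, and choosing small ones loses little. If they recombine often enough to matter, the large picks are the ones likely to be wasted. Two of them would put a third of my screen at that risk without covering any failure I have reason to expect.

All six should therefore come from the smaller class, and the plates need long enough for those colonies to become pickable, about four to five days. I cannot predict the edited fraction from the design, so size only improves the odds and the genotyping still decides which clones to keep.

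I would tell the technician: "For each background, wait four to five days and pick six small, well-isolated colonies, skipping the large ones and the pinpoints."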